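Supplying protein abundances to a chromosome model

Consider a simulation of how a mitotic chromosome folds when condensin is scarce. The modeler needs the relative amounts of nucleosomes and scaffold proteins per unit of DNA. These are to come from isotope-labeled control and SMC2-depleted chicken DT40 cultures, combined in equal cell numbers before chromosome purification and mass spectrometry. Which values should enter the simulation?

Isotope ratios record what each culture contributes to the final preparation, which need not be equal DNA. Here the histones appear nearly halved, although the recovered chromosomes retain their histones per DNA. A model built on those values would wrongly discard nucleosomes, and H4 normalization alone leaves the ratios uninterpretable.

Inspect the raw histone ratios. When they fall together, isolate each population separately, mix equal DNA, and confirm histone balance. Then divide all depleted/control ratios by the H4 ratio. Enter those values, and leave nucleosome density unchanged.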